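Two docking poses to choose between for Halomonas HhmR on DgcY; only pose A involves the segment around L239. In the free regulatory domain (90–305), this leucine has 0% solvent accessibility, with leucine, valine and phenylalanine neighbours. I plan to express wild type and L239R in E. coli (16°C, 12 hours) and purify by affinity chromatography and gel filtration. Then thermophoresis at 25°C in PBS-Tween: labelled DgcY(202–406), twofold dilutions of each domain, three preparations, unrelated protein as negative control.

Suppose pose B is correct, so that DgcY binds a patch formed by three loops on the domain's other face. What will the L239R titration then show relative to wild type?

L239 has zero solvent accessibility in the free domain and is packed against leucine, valine and phenylalanine, so it is a core residue. Arginine there puts a longer, charged side chain into a hydrophobic space with no water or counter-charge. That typically costs several kcal/mol, comparable to the whole folding stability of a domain this size.

Could the far face survive? The damage would have to stay local, but three loops form a binding patch only while the core holds them in position. Expression at 16°C may improve the soluble yield, but will not stabilise the fold during measurement at 25°C.

So even with pose B correct, L239R will most likely bind much more weakly than wild type or not at all, giving a right-shifted or flat curve, or erratic traces if it aggregates. It may also be lost to the pellet or void volume before any titration. Loss of binding is what pose A predicts too, so I could wrongly choose A. Three preparations would reproduce the folding defect, and the unrelated protein only tests nonspecific binding.

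I will replace L239R with substitutions at exposed residues, two or three in the pose A contact area and two or three in the pose B loops, checking that each has a wild-type-like gel filtration profile and melting temperature. Under pose B, folded loop mutants should weaken binding while the pose A surface mutants bind normally.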